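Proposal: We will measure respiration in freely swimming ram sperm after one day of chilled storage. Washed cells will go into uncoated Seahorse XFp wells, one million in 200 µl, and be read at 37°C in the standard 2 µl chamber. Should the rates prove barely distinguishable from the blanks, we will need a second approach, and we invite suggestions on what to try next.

Review: The cells are spread through a volume much larger than the one being read. Whenever a detector encloses a small part of a uniform mixture, it responds only to that part, so an apparently generous sample can give almost no signal. Dividing that signal by the whole sample then credits it to material that contributed nothing.

Here the chamber takes in 1% of the well, or 10,000 sperm. Faint readings could be blamed on storage damage, or persuade you to stick the cells down and give up the swimming that you set out to study.

I would raise the concentration first. Mouse sperm need no attachment on this instrument: about 8 × 10⁶ per 200 µl gives stable oxygen consumption and acidification rates. Oxygen falls during each reading, but mixing restores it even at that density. Ram sperm may consume oxygen at a different rate, so the mouse load is only a starting point.

Titrate loads on either side of it, mixing for two minutes, waiting for one and measuring for three. Accept a load that reads clearly above the blanks, holds a steady rate and lets raw oxygen rebound in every cycle. If the rebound falls short, mix longer or use fewer cells. Afterward, mix each well, count a 10 µl sample, and divide the rate by the number of sperm in 2 µl.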